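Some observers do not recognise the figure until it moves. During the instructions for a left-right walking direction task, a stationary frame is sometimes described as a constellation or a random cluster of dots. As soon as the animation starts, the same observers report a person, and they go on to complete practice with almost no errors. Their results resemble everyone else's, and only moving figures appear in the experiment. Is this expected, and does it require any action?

Yes, this is expected, and nothing needs fixing. A stationary point-light frame often looks like meaningless dots, especially to newcomers, because it is the movement that reveals how the joints are connected. Immediate recognition once the dots move is the classic observation from Johansson's original demonstrations.

Your experiment uses only moving figures, and these observers pass practice and perform like everyone else, so keep their data and carry on.

If the still frame prompts questions, replace it with a looping walker, or add a line such as "When these dots move, you will see a person walking."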